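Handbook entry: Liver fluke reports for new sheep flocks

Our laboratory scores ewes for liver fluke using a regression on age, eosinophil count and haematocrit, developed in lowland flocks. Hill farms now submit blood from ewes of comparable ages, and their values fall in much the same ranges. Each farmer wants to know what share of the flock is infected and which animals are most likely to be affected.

The usual first move is to average the scores or feed them to expectation-maximisation. Averaging echoes lowland prevalence, while expectation-maximisation may magnify dietary anaemia into apparent fluke.

1. Confirm infection status in randomly selected ewes, because neither shortcut is dependable. Testing 100 gives a margin near ten percentage points.
2. Report that measured share, and multiply each ewe's odds by the flock's infection odds divided by the training infection odds, so that risks reflect her farm.
3. Check those risks against additional confirmed ewes, since this guidance is borrowed from human diagnostics.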